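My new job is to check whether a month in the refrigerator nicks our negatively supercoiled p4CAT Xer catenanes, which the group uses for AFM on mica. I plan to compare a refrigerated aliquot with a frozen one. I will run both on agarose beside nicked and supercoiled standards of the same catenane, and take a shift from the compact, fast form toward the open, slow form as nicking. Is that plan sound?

I am equating an open form with a relaxed one, so I should recall where that fails. Small right-handed catenanes adsorbed to mica with Mg²⁺ can appear more open while supercoiled and more clustered once nicked.

My measurement, though, comes from a gel. Nothing is adsorbed to a surface, and the standards show where each form of this very catenane runs. The group's later imaging has no bearing on those bands. I'll proceed as planned and read a gain in the nicked band as damage during storage.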